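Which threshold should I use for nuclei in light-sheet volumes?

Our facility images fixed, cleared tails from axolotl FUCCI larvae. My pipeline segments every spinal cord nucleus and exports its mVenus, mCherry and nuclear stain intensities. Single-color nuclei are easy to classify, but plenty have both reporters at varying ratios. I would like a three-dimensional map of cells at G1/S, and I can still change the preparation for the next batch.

The natural first move is to threshold both channels and map the overlap as G1/S. However, this reporter also shows both colors at G2/M, because its Cdt1 probe reappears ahead of division. Your map would mix cells starting replication with cells about to divide. Adding a quick EdU pulse would hardly help, as neither group is making much DNA.

Use a long pulse that ends at fixation. G2 plus M takes roughly 9 hours in spinal cord, so 24 hours is a reasonable starting point, provided labeled daughters do not reach the next G1/S. Detect EdU in a spare channel and confirm that both reporters remain detectable.

Have the pipeline remove condensed mitotic figures first. It should then map EdU-negative double-positives as G1/S and EdU-positive ones as G2/M. In existing volumes, label the overlap "G1/S or G2/M."

Not every lab gets the same behavior, so inspect a pilot tail. Expect EdU in mitoses and most mCherry-only nuclei. Go longer if mitoses are blank, and shorter if many mVenus-only nuclei are labeled.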